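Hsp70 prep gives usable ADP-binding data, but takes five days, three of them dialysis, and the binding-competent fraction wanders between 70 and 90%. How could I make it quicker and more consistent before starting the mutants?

I'd replace the dialysis with enzymatic nucleotide removal. Assuming those three days are there to remove co-purified ADP, incomplete removal is also the likeliest reason your competent fraction wanders.

After affinity capture, exchange into 25 mM HEPES pH 7.5, 100 mM KCl, 2 mM magnesium chloride and 5% glycerol. Avoid phosphate, which slows ADP release. Pilot calf intestinal alkaline phosphatase at about 5 units per mg at room temperature, sampling at one, two and four hours. Desalt each sample and look for A260/A280 levelling off near 0.6, ideally confirming by HPLC of an acid extract. Then recapture the Hsp70, wash thoroughly and gel filter. That should take about two days overall.

Gel filtration alone won't reliably remove the phosphatase, and traces will destroy your ADP, so check the final pool with p-nitrophenyl phosphate. If carryover persists, try 5 to 10 mM EDTA and activated charcoal instead, accepting some protein loss.

If nucleotide-free protein still varies, suspect oligomers or concentration errors. Keep only the monomer peak, freeze single-use aliquots, and measure your ADP stock at 259 nm using 15,400 per molar per cm.

Run wild type twice this way before starting, then check each mutant for residual nucleotide, since release rates may differ.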